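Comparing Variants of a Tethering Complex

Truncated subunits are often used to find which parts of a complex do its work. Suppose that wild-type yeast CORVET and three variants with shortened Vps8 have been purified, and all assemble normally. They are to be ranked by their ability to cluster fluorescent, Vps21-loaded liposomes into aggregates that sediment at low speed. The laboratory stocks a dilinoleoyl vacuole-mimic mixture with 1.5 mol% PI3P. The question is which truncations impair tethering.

The figure that matters here is 1.5 mol% PI3P. That amount is customary for HOPS, but yeast CORVET requires roughly 10 mol% for efficient tethering. If even the wild type sits near background, harmless and damaging truncations will look alike.

The mixture should therefore be remade with PI3P replacing some PC. In mol%, it contains dilinoleoyl PC (37.6), PE (18), PS (4.4) and PA (2), together with soy PI (18), long-chain PI3P (10), ergosterol (8), diacylglycerol (1) and fluorescent PE (1). Neither plain dilinoleoyl PC/PE nor a palmitoyl-oleoyl background is an adequate substitute, even at high PI3P.

Liposomes of 100 nm, bearing one GTP-loaded Vps21 per 1,000 lipids, are incubated at 0.17 mM lipid with 100 nM complex for 10 minutes at 27 °C. After 5 minutes at 2,500 × g, tethering equals 1 − (supernatant fluorescence / initial fluorescence). Variants are ranked only once the wild type clearly exceeds buffer-only and Rab-free controls. Because the PI3P requirement is only coarsely known, a titration with wild-type complex is a useful check.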